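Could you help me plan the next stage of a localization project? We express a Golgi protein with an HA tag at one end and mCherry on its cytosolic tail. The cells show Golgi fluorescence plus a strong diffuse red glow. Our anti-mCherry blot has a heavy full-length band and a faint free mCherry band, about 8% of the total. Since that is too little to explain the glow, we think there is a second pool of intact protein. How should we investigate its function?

A pattern like yours arises when a protease clips the tag from some molecules, and both species then pass through electrophoresis, transfer and antibody staining. Each band reflects abundance multiplied by detection efficiency. Free mCherry can be detected far less efficiently than its fusion, so your faint band is compatible with half the protein being cut. Loose tag could explain the glow, and I would settle that first.

1. Blot the same lysates with anti-HA. For each antibody, calculate fragment/(fragment + full-length). A much higher HA value points to under-detection of mCherry.
2. Load equal molar amounts of free mCherry and intact fusion on that membrane. Their signal ratio, free over intact, is k. Your corrected fraction is P/(P + kU), with P the free band and U the full-length band.
3. Check without a transfer. Permeabilize the plasma membrane gently with digitonin and image the cells. Free mCherry should escape while membrane-anchored fusion stays.

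This bias has not been widely characterized, so let your own controls decide. Pursue the second pool only if cleavage cannot account for the diffuse signal.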